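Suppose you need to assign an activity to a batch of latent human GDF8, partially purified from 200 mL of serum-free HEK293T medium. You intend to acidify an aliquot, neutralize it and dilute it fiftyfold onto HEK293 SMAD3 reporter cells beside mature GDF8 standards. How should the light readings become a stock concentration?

Let G be the well's active GDF8 and B its background, both in standard-curve concentration units. B belongs in the model because this medium stimulates these reporters after acid even when it comes from empty-vector cells. Assuming additivity, the apparent concentration is C = G + B, so 50C overstates the stock by 50B.

To expose B, assay an identically purified, acid-treated empty-vector mock beside untreated mock and acid-treated buffer. If the buffer signals, correct the neutralization and repeat.

Next, run activated sample and mock with and without 100 nM GASP1, an antagonist that blocks GDF8 and spares B. Confirm that it silences comparable pure GDF8. The blocked sample then gives C′ = B, suggesting:

Stock concentration = 50 × (C − C′).

Additivity is only an assumption, so test a second dilution and the recovery of standard from activated mock.

If B is negligible for your purpose, retain acid. If it matters, activate with the protease TLL2, which avoids it: transfect reporters with 50 ng of plasmid per well of a 96-well plate, and add latent GDF8 24 hours later with mock, GASP1 and no-TLL2 controls.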